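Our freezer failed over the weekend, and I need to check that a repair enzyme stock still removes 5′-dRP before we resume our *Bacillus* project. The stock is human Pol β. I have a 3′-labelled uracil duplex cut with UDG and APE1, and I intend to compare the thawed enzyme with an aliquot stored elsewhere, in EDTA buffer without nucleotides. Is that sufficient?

Yes. Leaving out metal and nucleotide misleads when an enzyme needs the one-nucleotide gap filled before it releases dRP, as *Bacillus subtilis* LigD does. Your enzyme is Pol β, which acts directly on the gap and needs no metal for release.

Go ahead with matched dilutions of both aliquots and a no-enzyme lane. Stabilise with 100 mM fresh NaBH₄ on ice, resolve by 20% urea-PAGE, and compare product/(product + remaining dRP), corrected for spontaneous loss, at dilutions where some substrate remains.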